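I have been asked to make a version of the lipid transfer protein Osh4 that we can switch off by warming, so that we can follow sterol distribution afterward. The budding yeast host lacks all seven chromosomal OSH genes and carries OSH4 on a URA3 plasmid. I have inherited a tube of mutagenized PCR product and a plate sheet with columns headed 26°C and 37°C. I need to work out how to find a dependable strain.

A patch of growth reflects both the damage heat does to a protein and the adjustments the cell makes to heat. If the adjustments catch up, a warmer plate can look healthier. Full-length boi1 mutants can fail at 35°C and grow at 37°C, possibly because rising PI(4,5)P2 helps a weak PH domain. My two columns would record such a clone as normal, and going hotter might never expose it.

I have no evidence that Osh4 does this, but checking is cheap. I will put the library on a centromeric plasmid, the route that yielded boi1 alleles when integration did not, and remove the cover on 5-FOA at 26°C. Then I will replicate at 26°C, 33°C, 35°C and 37°C on shelves I have measured, and score after two days.

I will keep anything that grows at 26°C and fails anywhere warmer, even if it rebounds. Dilution series beside the parent will set each allele's shift temperature, and wild-type rescue will confirm the gene. If I add a tag later, I must repeat the profile.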